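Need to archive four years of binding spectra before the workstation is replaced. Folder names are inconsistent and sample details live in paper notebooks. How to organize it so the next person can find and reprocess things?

Copy everything untouched first, then make it searchable with one index spreadsheet. Keep the original folder names, since the notebooks probably refer to them. Take whole experiment directories, including raw data, parameters and processed spectra, and preserve the timestamps. Also rescue custom pulse programs, shaped pulses, lists and macros, which often live in the software installation and get left behind.

Give each dataset a row with a unique ID, path, date, operator, protein and batch, ligand, concentrations, buffer, temperature, experiment type, and notebook page. A short script can pull dates and settings from the parameter files, and those dates are your best way to match spectra to notebook entries. Link titration points and controls with a shared series ID.

Scan the relevant notebook pages to PDFs named by book and page. Fill in sample details for published and ongoing work first, and mark guesses as uncertain. If time is short, the scans and automatic index will do for the rest.

Add a plain text README covering the layout, software versions and one worked processing example. Store a read-only copy on institutional storage and another elsewhere, verifying both with checksums. Before the workstation goes, have a colleague find and reprocess one series on another computer without your help, and keep the old disk if you can.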